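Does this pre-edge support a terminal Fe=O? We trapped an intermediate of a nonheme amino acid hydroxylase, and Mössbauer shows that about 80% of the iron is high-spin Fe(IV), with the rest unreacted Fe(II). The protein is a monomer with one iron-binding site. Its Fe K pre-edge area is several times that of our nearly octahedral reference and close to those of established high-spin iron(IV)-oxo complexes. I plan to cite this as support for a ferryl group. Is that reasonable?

Yes, the usual reading is sound here. A very short, covalent Fe–O bond takes the site far from centrosymmetry and mixes 4p character into the 3d orbitals, which strengthens the pre-edge.

That inference becomes ambiguous when two irons share oxo bridges. Short, unequal bridging bonds can then raise the calculated area severalfold with no terminal oxo, and you need the Fe–Fe distance and the Mössbauer equivalence of the irons to distinguish open from closed cores. Your protein binds a single iron, so it has no bridged core to distort, and those tests have nothing to decide.

Go ahead with the standard analysis. Normalize the edge jump, subtract the Fe(II) spectrum in the proportion given by Mössbauer, and rescale the remainder. Fit the background and pre-edge just as you did for the references, then report the area and energy with their uncertainties. Compare successive scans to check for photoreduction. You can then state that the intensity, together with the Fe(IV) assignment, supports a terminal oxo.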